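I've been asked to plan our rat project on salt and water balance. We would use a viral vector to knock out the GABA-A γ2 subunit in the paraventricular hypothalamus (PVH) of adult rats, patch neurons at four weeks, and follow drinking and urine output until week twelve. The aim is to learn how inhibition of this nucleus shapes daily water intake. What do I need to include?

Recordings sample only surviving cells. In the adult mouse PVH, γ2 deletion looks like disinhibition at four weeks, yet causes apoptosis by eight and tissue loss by twelve. Rats may differ, but I can't assume they're safe, even early. I'll stain for cleaved caspase-3 and count NeuN-positive neurons against injected controls at both time points. For the daily pattern, I'll start from what preserves neurons in mice: adult replacement with constitutively expressed γ2. I'll credit altered signaling only if counts are normal and caspase-3 isn't raised.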